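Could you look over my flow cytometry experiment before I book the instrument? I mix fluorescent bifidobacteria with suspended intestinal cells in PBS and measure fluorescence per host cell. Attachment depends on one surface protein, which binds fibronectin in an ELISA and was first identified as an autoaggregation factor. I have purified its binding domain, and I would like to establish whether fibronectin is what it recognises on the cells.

Preincubating with your own domain is customary, but it might tether bacteria through their matching protein, keeping fluorescence high while fibronectin is covered. Zinc-free PBS is no guarantee against this. Make your main competitor another adhesin that occupies the same fibronectin region without self-associating. Compare it with equimolar amounts of your domain and a nonbinding relative, plus buffer. Image every sample and score clumping, since fluorescence cannot distinguish clusters from scattered bacteria. Specific inhibition supports a shared ligand. Evidence for tethering is limited, so see whether domain-coated beads capture wild-type bacteria but not an adhesin knockout.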